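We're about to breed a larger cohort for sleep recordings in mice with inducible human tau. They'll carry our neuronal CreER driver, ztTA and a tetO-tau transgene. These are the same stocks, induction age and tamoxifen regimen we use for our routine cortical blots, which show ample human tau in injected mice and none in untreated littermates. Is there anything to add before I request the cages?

Your tau bands arise when CreER unlocks the converter and its tTA drives the responder, so they reflect the entire chain. That chain can disappoint in a new combination chosen on reporter performance alone, as ztTA does with tetO-APP under CaMKIIα-CreER or Thy1-CreER. Your exact combination, however, already makes enough of the intended protein, only on induction, under the conditions you will use. You need neither a different converter nor another pilot. Request the cages, induce as usual and begin the recordings.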